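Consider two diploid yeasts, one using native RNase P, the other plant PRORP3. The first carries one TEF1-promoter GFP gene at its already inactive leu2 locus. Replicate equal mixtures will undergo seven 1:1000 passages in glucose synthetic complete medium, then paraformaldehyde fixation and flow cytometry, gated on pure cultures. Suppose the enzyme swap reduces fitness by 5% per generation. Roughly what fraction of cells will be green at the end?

Each 1:1000 passage allows about ten doublings, so seven passages give about 70 generations. If the PRORP3 strain leaves 0.95 times as many descendants per generation, its ratio to the green strain falls from 1 to 0.95 raised to the power 70, or about 0.028. That corresponds to roughly 97% green cells, provided the label is nearly neutral and stays with its strain.

Making GFP does carry a cost, and here it acts against the fitter strain. To reverse the outcome, however, it would have to exceed the whole 5% advantage. A single TEF1-driven copy in a diploid is likely to cost roughly 1% or less, and even a full 1% would only lower the final fraction to about 95%. The insertion destroys no working gene, since leu2 is already inactive, and complete medium supplies leucine. Competing the labelled strain against its unlabelled parent would measure this small correction.

Label stability also deserves thought, because a marker that is secure in a haploid can be lost from a heterozygous diploid through mitotic recombination or sporulation. Loss of heterozygosity occurs at very roughly one in ten thousand divisions or less at such a locus, so under 1% of green lineages should go dark over 70 generations. Repeated transfer in glucose medium with ample nitrogen does not favour sporulation, so the strains should not appreciably mate and exchange markers. TEF1-driven GFP should also remain distinguishable after ordinary paraformaldehyde fixation, with identically treated pure cultures setting the gates.

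The expected result is therefore about 97% green cells, or roughly 30 green cells for each PRORP3 cell, with any GFP burden lowering this by a point or two. If the 5% instead means a 5% lower exponential growth rate, the ratio would be about 11 to 1, or 92% green.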